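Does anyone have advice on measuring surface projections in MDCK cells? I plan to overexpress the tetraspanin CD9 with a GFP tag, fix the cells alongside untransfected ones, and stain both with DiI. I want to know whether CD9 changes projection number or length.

Trace the GFP, and use a non-tubulating GFP membrane control matched for expression and surface delivery. In fixed M6a-overexpressing cells, DiI misses parts of induced tubules, so identical staining can still bias a comparison. Whether CD9 projections share that problem needs checking against the tag.

Fixation also removes or shortens protrusions in some cells. Image about 5–10 cells per group alive, then again after fixing. If either group loses number or length beyond tracing error and normal movement, collect all your data live. Otherwise, measure GFP in fixed cells.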